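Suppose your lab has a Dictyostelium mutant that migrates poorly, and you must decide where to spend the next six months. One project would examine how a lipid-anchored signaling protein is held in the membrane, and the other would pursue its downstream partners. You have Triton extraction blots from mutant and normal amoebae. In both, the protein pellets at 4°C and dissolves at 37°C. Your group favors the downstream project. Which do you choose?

You can't choose from those blots, because going downstream assumes that membrane association is normal. You have set one test that even weak association passes and another that even strong association fails.

So set a test in between. Extract normal amoebae at several temperatures around 20°C, a tentative starting value, and find where the protein begins to let go. Holding temperature and time constant, compare both strains' pellet/soluble ratios there in biological triplicate. If the mutant releases more, its association is weaker, and the membrane project deserves another look.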